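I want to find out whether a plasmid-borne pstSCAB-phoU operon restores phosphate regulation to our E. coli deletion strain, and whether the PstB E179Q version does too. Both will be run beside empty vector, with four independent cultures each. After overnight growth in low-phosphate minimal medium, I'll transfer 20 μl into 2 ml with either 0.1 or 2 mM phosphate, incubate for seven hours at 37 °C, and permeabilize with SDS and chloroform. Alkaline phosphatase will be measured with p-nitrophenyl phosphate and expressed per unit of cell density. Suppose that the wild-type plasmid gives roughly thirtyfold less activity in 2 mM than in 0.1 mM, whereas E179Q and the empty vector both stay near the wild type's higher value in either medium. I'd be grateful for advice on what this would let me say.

If the conclusion proved wrong despite good controls, one place to look would be the single harvest. Cells consume phosphate, so a regulated strain could appear constitutive if it had exhausted the 2 mM supply. That would take a very dense culture, roughly an optical density of several units, which is unlikely seven hours after a hundredfold dilution into minimal medium. E179Q would also have to consume far more than the wild type, which remains repressed. Depletion of the 0.1 mM medium is expected and is what induces the wild type.

A second possibility lies in the overnight culture. All strains start loaded with stable alkaline phosphatase, which repression removes mainly through dilution by growth. A mutant that repressed normally but barely grew would therefore remain high, and the wild-type control would not reveal this. However, retaining nearly full activity would require almost no growth, since even three doublings would cut it about eightfold. Such a failure would be obvious in the density readings. Inherited enzyme may limit the wild type's apparent repression, but it is unlikely to explain the mutant.

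The remaining blind spot is whether E179Q makes an assembled transporter, since an absent protein would also resemble empty vector. This conservative change at the catalytic glutamate usually preserves folding in ABC transporters, so absence is the less likely explanation. It would also change only why the construct fails to complement.

The result would support saying that the plasmid-borne wild-type operon restores phosphate-dependent repression, about thirtyfold under these conditions, whereas the E179Q version gives no detectable restoration and leaves the reporter constitutively on. This is consistent with repression requiring ATP hydrolysis by PstB. A stronger mechanistic claim would need evidence that the mutant complex is present in the membrane, and these data alone would not distinguish a need for transport from a need for a particular conformation.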